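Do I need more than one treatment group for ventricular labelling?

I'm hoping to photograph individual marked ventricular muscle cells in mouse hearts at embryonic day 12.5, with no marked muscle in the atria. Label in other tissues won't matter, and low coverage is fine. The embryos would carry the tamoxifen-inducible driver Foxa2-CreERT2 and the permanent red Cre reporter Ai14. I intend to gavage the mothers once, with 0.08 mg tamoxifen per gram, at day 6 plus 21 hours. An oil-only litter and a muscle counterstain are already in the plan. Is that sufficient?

The usual approach is to give one early dose to catch the early progenitors, and its flaw is that tamoxifen keeps working for a day or more. Later progenitors get marked too if they, or their ancestors, express the driver during that time. With the primitive streak driver T-CreERT2 and Ai14 in mice, treatment at day 6 plus 8 hours labels most atrial muscle and only about a third of ventricular muscle, even though the ventricular cells leave the streak first.

Your driver is Foxa2, though. Induced at your chosen time and dose, it labels ventricular muscle and spares atrial muscle in mouse embryos. The separation comes from which cells express the driver, so you aren't relying on the drug disappearing before the atrial progenitors come through. Your plan is sufficient.

Set up two-hour matings and take that as time zero. At 6 days and 21 hours, weigh each mother and give your 0.08 mg per gram, which is 2 mg for a 25 g mouse. Give the control mother the same volume of oil for her weight. Harvest at day 12.5, keep the embryos with both alleles, and fix and section their hearts. Apply your muscle counterstain, image the oil litter with the same settings, and photograph ventricular cells that are positive for both signals.

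Expect roughly a tenth of ventricular muscle to be red, with none in some hearts, so collect more embryos than the number you need to photograph. You will also see label in endoderm, epicardium and outflow tract. You have said that other tissues don't matter, and the counterstain will distinguish epicardial cells on the ventricular surface from the muscle underneath.

Keep your one tamoxifen group and book the matings.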